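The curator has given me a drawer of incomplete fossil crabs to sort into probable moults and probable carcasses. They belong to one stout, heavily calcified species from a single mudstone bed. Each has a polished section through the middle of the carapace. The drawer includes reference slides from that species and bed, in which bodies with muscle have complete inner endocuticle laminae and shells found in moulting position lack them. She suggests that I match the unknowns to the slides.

Her suggestion depends on moults and carcasses really differing in their inner cuticle. That assumption can fail in thin-shelled prawns, where a discarded shell may preserve the same fine layering as a corpse. With such material I would refuse to infer anything from lamination and would turn to muscle and selective carapace loss.

These crabs are heavily calcified, though, and the reference slides show the difference in this very species, using specimens identified on other grounds. That is the check a cuticle feature needs. I can use the ordinary comparison.

First, I will study the references at a fixed magnification, so that I know how both conditions look with this bed's preservation.

Second, I will orient each unknown section by finding the outer surface and following the layers inward. I will compare matching parts of the carapace, since cuticle varies across the body.

Third, I will inspect the inner margin. If it is broken away, recrystallised or damaged by polishing, I will set the specimen aside, because missing layers there need not reflect resorption.

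Fourth, I will score the readable sections. Those with complete inner laminae go down as probable carcasses. Those with sound outer layers and the same inner loss as the reference moults go down as probable moults. Intermediate examples remain indeterminate.

Fifth, I will photograph each margin and record the reference slide it matches, together with any useful articulation that survives. Should I come across muscle, that specimen is a carcass regardless of its layering.

Finally, I will give the curator totals for all three categories. I will retain "probable" on the labels, since a reference set covers only so much variation and an animal could have died while preparing to moult. The existing sections are enough for what she wants, so I can begin at the microscope this afternoon.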